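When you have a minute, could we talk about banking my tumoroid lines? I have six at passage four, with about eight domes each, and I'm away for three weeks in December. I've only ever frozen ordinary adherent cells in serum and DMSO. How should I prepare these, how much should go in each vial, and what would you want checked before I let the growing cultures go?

Freeze them now, so there's time for a test thaw. Harvest two or three days after splitting, while they're small and growing, wash off the matrix in cold medium and break them into fragments rather than single cells.

Put about two well-filled domes in each vial with 0.5 to 1 mL of CryoStor CS10, or your usual serum with 10% DMSO. That gives three vials per line, leaving two domes to expand for a second batch. Cool overnight at -80°C in a freezing container, then transfer to liquid nitrogen.

Thaw one vial per line, plating densely with 10 µM Y-27632. Let the cultures go only once each has regrown, survived a passage and tested negative for mycoplasma. Save a pellet for identity testing too.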